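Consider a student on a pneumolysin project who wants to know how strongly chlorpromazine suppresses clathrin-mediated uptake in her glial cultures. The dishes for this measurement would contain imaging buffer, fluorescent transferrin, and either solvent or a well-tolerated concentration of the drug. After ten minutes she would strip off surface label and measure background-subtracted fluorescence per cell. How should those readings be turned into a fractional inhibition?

Internal fluorescence is proportional to cargo taken up, so F = kU, where U is uptake and k is fixed by the label and imaging settings. Dividing drug by solvent cancels k, leaving the fraction of uptake that remains.

Such a ratio becomes hard to interpret when drug and toxin jointly injure cells, as chlorpromazine and higher pneumolysin doses do in glia. These dishes contain no toxin, so there is no combined damage to measure and no toxin dose to lower. She should calculate inhibition directly as 1 − F(drug)/F(solvent).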